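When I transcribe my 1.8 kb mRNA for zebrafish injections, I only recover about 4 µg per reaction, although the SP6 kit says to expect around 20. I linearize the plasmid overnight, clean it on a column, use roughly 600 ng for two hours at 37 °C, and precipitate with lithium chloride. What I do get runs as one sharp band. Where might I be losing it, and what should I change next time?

You're most likely making too little RNA, with some further loss at precipitation. The sharp band argues against degradation. Kit yields assume about 1 µg of control template, and 600 ng of a larger plasmid supplies considerably fewer promoters. SP6 is also sensitive to salt and ethanol carried over from columns.

Next time, add an extra wash and a dry spin, elute in water, and use 1 µg per 20 µl reaction for three to four hours. Fully dissolve the buffer and assemble at room temperature, since its spermidine can precipitate DNA on ice.

Lithium chloride works poorly on dilute RNA, so keep the volume small, with at least 2.5 M final. Chill at -20 °C for an hour or overnight, then spin cold at top speed for 30 minutes. Wash carefully with 70% ethanol, as the clear pellet slips easily, and don't overdry it.

To locate the loss, run the kit control alongside and measure 1 µl of each by Qubit RNA assay after DNase, then again after precipitation. If the total drops, switch to an RNA cleanup column. If only yours starts low, phenol/chloroform extract and precipitate the template. If both start low, replace the reagents.

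Meanwhile, 4 µg is plenty for many injection sessions, so freeze it in single-use aliquots at -80 °C.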